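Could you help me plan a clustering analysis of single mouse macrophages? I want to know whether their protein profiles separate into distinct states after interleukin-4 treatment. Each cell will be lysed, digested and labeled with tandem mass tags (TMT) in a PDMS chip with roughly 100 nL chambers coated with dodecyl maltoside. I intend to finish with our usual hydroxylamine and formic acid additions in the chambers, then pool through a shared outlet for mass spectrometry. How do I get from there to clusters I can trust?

A hasty clustering could group cells by how much sample escaped their chambers, and you might read that as a macrophage state. Hydroxylamine followed by formic acid produces bubbles and darkens the channels inside a PDMS chip. Bubbles can displace sample and obstruct flow, and normalization cannot restore peptides that never reach the instrument. The most important change therefore comes before the analysis: replace hydroxylamine with Tris.

1. Distribute treated and untreated cells across chips and TMT channels, so that treatment is not confounded with either. Lyse and digest as planned.
2. Label for one hour with TMT in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB). Keep this buffer. Although acidified bicarbonate releases carbon dioxide, changing the quencher prevents the problem with TEAB and formic acid both present.
3. Add 20 nL of 200 mM Tris to each chamber, omitting hydroxylamine entirely. The primary amine of Tris consumes leftover TMT, which could otherwise tag another cell's peptides in the pool.
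4. Incubate for a full hour. Do not borrow the shorter hydroxylamine timing, because mixing on a chip can be slow and the time required for a complete quench isn't established.
5. Add 10% formic acid to a final concentration of 5%, and hold at 40 °C for 55 minutes.
6. Pool the samples and acquire the spectra. Filter poorly quantified cells and proteins, log-transform and normalize the reporter intensities, and cluster the cells.
7. Check whether the clusters follow chip, TMT channel or total signal before interpreting them as responses to interleukin-4.

The bubbling and darkening are known qualitatively from one chip design, so I can't tell you their extent in yours, but you should not assume it is exempt. Write the hour-long Tris quench into the protocol before you load any macrophages.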